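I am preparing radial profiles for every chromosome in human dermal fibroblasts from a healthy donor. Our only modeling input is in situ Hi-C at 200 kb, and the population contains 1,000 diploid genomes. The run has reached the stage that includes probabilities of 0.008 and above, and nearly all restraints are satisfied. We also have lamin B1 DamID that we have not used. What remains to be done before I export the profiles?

Extend the run to about 0.002 for interchromosomal contacts, passing through 0.004 and repeating assignment and optimization until each stage converges. At 0.008 you are still missing contacts required for correct radial profiles, and satisfied restraints cannot reveal their absence. Each added contact will occur in only about two to eight genomes, but their sheer number makes them essential for placing chromosomes. Afterward, compare the profiles with your unused DamID, because this endpoint has been established only on clean, simulated maps.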